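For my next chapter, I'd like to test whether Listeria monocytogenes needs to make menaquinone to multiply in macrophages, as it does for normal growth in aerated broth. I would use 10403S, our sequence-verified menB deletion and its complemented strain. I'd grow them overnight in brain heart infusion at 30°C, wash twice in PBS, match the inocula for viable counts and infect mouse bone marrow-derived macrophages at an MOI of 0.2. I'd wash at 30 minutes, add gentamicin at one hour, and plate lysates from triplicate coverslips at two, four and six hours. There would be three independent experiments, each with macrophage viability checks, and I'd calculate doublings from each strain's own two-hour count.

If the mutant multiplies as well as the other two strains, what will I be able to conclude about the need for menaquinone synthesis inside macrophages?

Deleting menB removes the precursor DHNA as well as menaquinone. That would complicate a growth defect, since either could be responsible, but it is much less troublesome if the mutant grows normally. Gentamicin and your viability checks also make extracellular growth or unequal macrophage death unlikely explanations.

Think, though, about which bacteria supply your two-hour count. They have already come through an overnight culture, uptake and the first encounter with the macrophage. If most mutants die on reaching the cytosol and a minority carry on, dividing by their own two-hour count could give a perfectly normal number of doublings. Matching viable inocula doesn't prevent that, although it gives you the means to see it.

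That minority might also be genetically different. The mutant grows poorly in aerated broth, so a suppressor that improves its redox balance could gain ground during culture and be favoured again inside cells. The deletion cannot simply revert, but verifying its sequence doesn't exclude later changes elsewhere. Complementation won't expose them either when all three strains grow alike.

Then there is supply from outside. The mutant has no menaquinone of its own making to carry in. But could it bring in a borrowed store? Brain heart infusion comes from animal tissue and may supply quinone, which PBS would not remove from membranes. Quinones are reused, so a store sixteen times the minimum would cover four doublings, roughly your whole window. Poor growth in aerated broth doesn't exclude this, because demand inside a macrophage could be much lower. Even with normal early recovery and no suppressors, that explanation would remain.

As designed, then, you could conclude only that no defect appeared between two and six hours after growth in rich broth.

To say more, I would grow all three strains in defined medium with limiting menaquinone, just enough to give a viable mutant culture, alongside cultures given plenty. Then run your assay with and without menaquinone added back. If only the depleted mutant falters and the supplement rescues it, carryover was probably hiding a requirement. If it still keeps pace, you have much better grounds for calling synthesis dispensable in these cells.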